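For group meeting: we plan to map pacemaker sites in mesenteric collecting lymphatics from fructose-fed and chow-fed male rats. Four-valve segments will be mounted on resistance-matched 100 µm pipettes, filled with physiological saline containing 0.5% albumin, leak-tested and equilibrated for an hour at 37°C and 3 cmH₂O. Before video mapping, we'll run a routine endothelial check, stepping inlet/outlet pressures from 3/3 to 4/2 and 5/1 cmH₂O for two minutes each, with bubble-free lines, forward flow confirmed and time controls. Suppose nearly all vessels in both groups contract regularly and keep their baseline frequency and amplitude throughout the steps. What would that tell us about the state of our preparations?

We are raising the inlet and lowering the outlet equally, so with matched pipettes the midpoint pressure stays near 3 cmH₂O. The idea is that shear releases endothelial nitric oxide and slows or weakens contractions. A flat response would tempt us to conclude that we had damaged the endothelium, so we should ask how firmly a healthy vessel ought to respond.

Could the stimulus simply be missing? Confirmed forward flow, leak testing and bubble-free lines rule out reversed valves and blockages. The pipettes will take some of the pressure drop, leaving the exact shear unknown, but 100 µm tips should pass appreciable flow. Could drift be hiding inhibition? Our time controls cover that, and two minutes should be enough to see a strong nitric oxide response begin. Fructose feeding might blunt endothelial signalling, but it cannot explain the same result in chow-fed rats.

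That leaves the vessel itself. Strong inhibition by flow is characteristic of conduits such as the thoracic duct. Mesenteric collectors are vigorous pumps, driven mainly by stretch, and their response to imposed flow is weaker and less dependable. We have no basis for requiring every healthy segment to slow under these brief gradients. Widespread endothelial injury remains possible, but it would be a surprising explanation for nearly every leak-free, regularly beating vessel in both groups. Equally, muscle can keep beating without functional endothelium, so steady contractions cannot certify that layer.

We would read the result as showing viable preparations with stable pacemaking and contractile function, and as leaving endothelial function undetermined. We are fairly confident that unchanged pumping is compatible with healthy mesenteric vessels, so we would go on to mapping without discarding segments or claiming that fructose spares the endothelium. Our one addition would be an acetylcholine challenge after mapping, where it cannot disturb the pacemaker sites. Dilation or slowing would then give us the positive evidence of working endothelium that the pressure steps had failed to supply.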